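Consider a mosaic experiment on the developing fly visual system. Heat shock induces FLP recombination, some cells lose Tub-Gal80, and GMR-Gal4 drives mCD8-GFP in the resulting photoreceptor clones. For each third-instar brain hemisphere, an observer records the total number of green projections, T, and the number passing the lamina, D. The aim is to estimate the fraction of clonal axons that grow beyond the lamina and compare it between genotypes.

Green projections have two sources. Clones supply n axons, of which k pass the lamina. Bolwig's nerve, expected to express GFP despite Tub-Gal80, supplies one bundle that also passes it. Thus T = n + 1 and D = k + 1.

The obvious ratio, D/T, equals (k + 1)/(n + 1). With three clonal axons all stopping in the lamina, it gives 25% instead of zero. The desired fraction is:

k/n = (D − 1)/(T − 1).

This requires that the nerve was counted exactly once and that n exceeds zero, so make the correction anatomically. Find the bundle running from near the mouth hooks across the disc and through the stalk to the larval optic neuropil, and exclude it. Retain only axons connected to green disc cell bodies. Clone-free preparations must give n = 0.

Some deep axons are normal, so identify R8 with Senseless and compare against identically scored wild-type clones.

The extra term rests on limited qualitative evidence. Test it in unshocked animals carrying every component, where T should equal one.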